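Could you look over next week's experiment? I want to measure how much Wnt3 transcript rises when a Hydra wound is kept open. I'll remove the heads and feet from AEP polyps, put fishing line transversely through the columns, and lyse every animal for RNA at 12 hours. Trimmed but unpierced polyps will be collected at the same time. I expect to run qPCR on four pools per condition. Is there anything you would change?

Your plan is suitable as it stands. Strain becomes a problem when the readout is ectopic heads, which Basel and 105 form after this treatment and AEP does not. Your experiment ends with RNA at 12 hours, and all three strains upregulate Wnt pathway genes by then.

Keep your AEP animals. Insert 0.3 mm line through the midbody immediately after trimming, discard any that heal around it, and harvest both conditions together. Normalize Wnt3 to stable reference genes and report its change relative to the unpierced pools.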